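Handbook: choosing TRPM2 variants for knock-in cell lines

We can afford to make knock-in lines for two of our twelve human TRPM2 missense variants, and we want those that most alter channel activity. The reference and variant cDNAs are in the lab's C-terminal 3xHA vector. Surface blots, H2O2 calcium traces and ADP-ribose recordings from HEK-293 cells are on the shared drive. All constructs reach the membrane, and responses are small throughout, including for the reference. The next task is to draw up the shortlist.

The existing data cannot support a ranking. Triple HA on the C-terminus of human TRPM2 removes nearly all of the H2O2 response and much of the ADP-ribose current while allowing surface expression. Normalizing to the reference does not help, because a damaging variant has little activity left to lose. Rebuild and remeasure first.

1. Put a stop codon immediately after the first HA repeat in the reference plasmid. This is the decisive step, since going down to one copy largely restores function. Adding a flexible linker is an untested substitute.
2. Sequence the insert and junction. The last channel codon must join the first repeat in frame, and the remaining repeats must fall after the new stop.
3. Transfect this reference alongside untagged TRPM2 and a mock control. Support for the rescue is limited, particularly from recordings, so establish how closely it matches wild type in our hands.
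4. Measure Fura-2 responses to 10 mM H2O2. The reference must rise well above mock for a loss of function to be detectable.
5. Record with 0.2 and 0.6 mM ADP-ribose, keeping free pipette calcium fixed, for example at 1 µM. Calcium also affects gating, and strong stimulation alone can conceal a change in sensitivity.
6. Calculate current density as peak current in pA divided by capacitance in pF, so that cell size does not drive the ranking.
7. Once the reference performs well, shorten every variant's tag identically and repeat both assays.
8. Repeat surface biotinylation to distinguish poor delivery from poor function. Detection with one HA needs confirming. If bands are faint, load more protein or optimize the blot, because extra repeats risk bringing back the defect.
9. Rank variants against the new reference, then confirm the leading two without a tag. The knock-in lines will express untagged channels, so the effects must hold in that form.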